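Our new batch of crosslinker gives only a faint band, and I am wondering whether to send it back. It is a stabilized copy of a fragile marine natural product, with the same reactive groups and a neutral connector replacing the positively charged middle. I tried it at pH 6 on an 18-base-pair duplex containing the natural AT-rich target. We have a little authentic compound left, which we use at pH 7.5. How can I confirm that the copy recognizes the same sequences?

Try GC-centered duplexes before returning it. If the charged middle both favored the AT-rich groove and clashed with guanine, replacing it could turn the best target into a poor one while making rejected sites good ones. A faint band is compatible with fully active material.

Prepare otherwise identical duplexes, each with one site, carrying single or double GC swaps at central, reacting and flanking positions. Test both compounds at a shared pH, since your present difference confounds the comparison. Choose each dose so that its best duplex remains unsaturated. Quantify denaturing gels as crosslinked/(crosslinked + uncrosslinked), and order the duplexes within each compound.

Follow with heat depurination, piperidine cleavage and fragment analysis, which locate the reacting bases and expose adducts confined to one strand. Verify the added mass on intact crosslinked DNA, bearing in mind that isomers weigh the same.

The copy qualifies only if it favors, rejects and modifies the same sites. A switch in preference has limited precedent, so suspect the batch or conditions if every duplex reacts poorly.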